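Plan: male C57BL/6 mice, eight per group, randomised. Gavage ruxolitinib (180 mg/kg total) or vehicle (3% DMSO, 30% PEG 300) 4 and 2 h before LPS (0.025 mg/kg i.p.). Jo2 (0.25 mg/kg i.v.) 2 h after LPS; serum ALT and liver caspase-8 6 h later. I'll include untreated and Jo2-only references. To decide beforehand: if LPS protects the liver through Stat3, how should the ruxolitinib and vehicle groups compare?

Let's start with what we measure. ALT reports leakage from damaged hepatocytes, while caspase-8, measured as activity or cleavage, reports death-receptor signalling. Jo2 raises both. If LPS protects through JAK-driven Stat3, blocking JAK1/2 should bring that injury back. If protection is independent of JAKs, both LPS groups should stay low.

Could we lose the effect because ruxolitinib clears quickly? The dose is large and given shortly before the early cytokine burst, so it should cover the period when protection is established.

Could we get injury for another reason? Ruxolitinib also blocks other Stats and IL-10's restraint of TNF, which can itself activate caspase-8. With so little LPS and no transcriptional blocker, that is unlikely to mimic full Jo2 injury, although a ruxolitinib plus Jo2 group without LPS would usefully check for direct sensitisation.

So we predict clearly higher ALT and active caspase-8 with ruxolitinib than with vehicle. Vehicle mice should sit well below Jo2 alone, towards untreated values, while ruxolitinib mice should move back towards Jo2 alone. That would show JAK-dependent protection consistent with Stat3, though assigning it specifically to Stat3 would take a hepatocyte deletion.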